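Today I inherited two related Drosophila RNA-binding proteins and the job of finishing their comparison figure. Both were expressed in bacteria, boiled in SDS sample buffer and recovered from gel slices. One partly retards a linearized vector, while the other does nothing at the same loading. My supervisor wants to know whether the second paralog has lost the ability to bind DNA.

Bacterial RNA can remain with proteins like these despite boiling and gel purification, and it can suppress their DNA shifts. My apparent difference between paralogs could therefore reflect how much RNA each carries. Repeating the existing assay would not tell me.

I need four series on matched, same-age aliquots: each paralog with and without RNase pretreatment. For every 500 ng, I'll try RNases A and T1 at 0.5 and 20 units for half an hour at 37°C, incubating the mocks alongside. Then I'll test 0.1–0.8 µg against 10 ng of vector.

RNase A could shift the vector itself, so every carryover level gets an enzyme-plus-DNA lane beside DNA alone. All four samples also get probe-free lanes to expose co-purified DNA.

Before accepting another negative, I must see soluble protein, no RNA on a gel, and A260/280 near 0.5–0.7 once the fragments are removed. Precipitation or stubborn RNA would send me to anion exchange, or urea washes and refolding on a column, although their benefit for DNA binding is untested. Digestion won't repair misfolding, so I'll word any remaining negative cautiously.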